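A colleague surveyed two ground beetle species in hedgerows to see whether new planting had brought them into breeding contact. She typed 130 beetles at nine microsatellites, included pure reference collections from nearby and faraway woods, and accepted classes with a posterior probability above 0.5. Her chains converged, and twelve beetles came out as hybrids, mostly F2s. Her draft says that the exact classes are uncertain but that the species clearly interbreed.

The draft's doubt should extend to whether these beetles are hybrids at all. Alleles of the same length arise independently in different species, and with so few loci NewHybrids can place on the order of one pure individual in ten in a hybrid class. Convergence shows only that the program has settled on an answer.

That error rate is not well established for other species, so she should calculate hers. She should generate parentals, F1s, F2s and backcrosses from the woodland references, classify them at the same cutoff, and record the share of parentals called hybrids. That share times 130 is the count expected without interbreeding. Twelve must exceed it by more than its uncertainty.

She should then see whether the same beetles are flagged in subsets, without references, and by Structure with two clusters. Shifting calls deserve distrust, while those lacking only Structure's support are unresolved, since it overlooks some hybrids. Genome-wide SNPs on suspects and references would provide the best confirmation. For now, the draft can claim only twelve putative hybrids.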